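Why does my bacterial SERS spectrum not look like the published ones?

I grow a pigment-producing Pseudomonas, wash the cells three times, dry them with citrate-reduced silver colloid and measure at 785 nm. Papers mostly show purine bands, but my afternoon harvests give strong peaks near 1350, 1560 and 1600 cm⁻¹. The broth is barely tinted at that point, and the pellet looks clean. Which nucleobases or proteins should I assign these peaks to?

Best answer: The detail that matters is that you dried the cells with the silver. Washing removes medium, but drying kills most of the cells and appears to release whatever they held at harvest. A normally secreted pigment can therefore dominate, and your peaks lie where pyocyanin's are usually quoted.

Pale broth does not rule it out. Colour shows what has accumulated outside the cells. Pyocyanin can dominate in late exponential phase, yet be insignificant both earlier and the next day, when the broth is blue-green.

Test the assignment as follows.

1. Inoculate to an optical density of 0.15 and harvest at roughly 3, 6 and 24 hours, covering early exponential, late exponential and stationary phases.
2. Bring each harvest to optical density 0.3 and confirm by plating. A severalfold excess of cells can change the pattern, probably through competition for silver, and normalising will not undo that.
3. Wash the cells from 1 mL three times in water, add 80 µL of colloid, and dry 10 µL drops on foil for 90–180 minutes.
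4. Measure the ring with a spot of about 60 µm, or average many positions.
5. Compare the entire pattern with pyocyanin and nucleobase standards on your own colloid. Guanine-, adenine- and uracil-related bands fall near 663, 735 and 799 cm⁻¹.
6. Run blank colloid, sterile medium and the filtered last wash. Also measure supernatant from cells mixed with colloid but never dried. Bands found only with dried cells support release during drying.
7. Collect triplicates on three separate days, and settle on a harvest time that reliably shows the features you need.

The evidence comes from one laboratory, and the pigment's origin inside the cells is inferred. Some isolates give nucleobase bands instead, so establish the timing for your own strain and medium.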